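Two extra bands can appear on a gel when PCR copies long and short versions of a transcript together. They look like additional versions made by the cell. They are really looped hybrids, formed when long and short strands pair in the tube.

In protein crystallography, a bound quinoline N-oxide can turn up with its oxygen moved from nitrogen to carbon. The X-ray beam is probably responsible, and the crystal then holds a compound that was never in the bottle.

The mechanisms differ, but each procedure appears to add a form that the starting material lacked.

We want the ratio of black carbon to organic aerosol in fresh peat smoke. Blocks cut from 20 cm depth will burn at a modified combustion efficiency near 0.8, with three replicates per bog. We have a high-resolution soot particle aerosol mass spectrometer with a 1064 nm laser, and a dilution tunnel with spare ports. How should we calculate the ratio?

Changeable material will again pass through conditions able to remake it before it is counted.

- **Starting material:** Mixed strands and the N-oxide correspond to peat organics.
- **Treatment:** Thermal cycling and X-rays correspond to laser heating.
- **New form:** Hybrids and the rearranged compound correspond to char, which would make peat seem too sooty.

In smoldering duff and litter, probable charring can inflate the ratio about tenfold, through C₅⁺ above all and through larger clusters. For peat this remains a suspicion. Unlike a gel band, an ion cannot be cut out and sequenced, so the check needs a separate method.

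Fit clusters through C₂₅⁺, but provisionally assign only C₁⁺–C₄⁺ to black carbon. Calibrate on those four and divide by simultaneous laser-on organic aerosol. Collect filters for thermal-optical elemental carbon (EC) and organic carbon (OC), correcting OC for adsorbed vapor. If peat behaves like duff, the restricted ratio should approach EC/(1.8 × OC), while the full sum overshoots.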